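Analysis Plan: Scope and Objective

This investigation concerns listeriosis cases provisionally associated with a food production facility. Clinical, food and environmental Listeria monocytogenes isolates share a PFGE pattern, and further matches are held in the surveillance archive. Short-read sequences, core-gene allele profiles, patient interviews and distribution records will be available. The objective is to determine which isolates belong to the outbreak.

The conventional first analysis would group isolates within seven core alleles and draw a UPGMA dendrogram. We will not base membership on either. Because unconnected producers can carry one lineage, an outsider may be closer to members than some members are to each other, and UPGMA's equal-rate assumption can place it among them. Membership will rest on clade placement with whole-genome confirmation.

We will sequence numerous food and environmental isolates from the facility to identify shared variants. Unrelated PFGE matches will serve as controls, and an isolate of the same sequence type with a different pattern will be the outgroup.

Assembly-based and assembly-free allele calls will be merged into summary calls, with missing loci ignored pairwise. Assembly-free core calls will not be used alone, as they can misplace isolates when only a handful of loci define the clade.

We will construct a neighbor-joining tree, allowing unequal rates, and root it on the outgroup. Isolates in the clade containing facility isolates and epidemiologically linked cases will be provisional members. Distances will accompany the tree. Neither single linkage nor minimum spanning trees will determine inclusion.

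Every assignment, regardless of distance, will be checked by whole-genome MLST and SNP analysis. Reads will be mapped to a closely related genome, closed if possible. Dense variants, defined as three or more within 1,000 bases, will be filtered before bootstrapped maximum likelihood analysis. SNP counts will be rechecked without the outgroup.

Since this procedure has a narrow evidence base, we will verify that controls fall outside the clade. We will tabulate variants distinguishing each excluded isolate from all members and resolve disagreements by inspecting reads, particularly at indels, intergenic changes and tandem repeats. Final assignments will incorporate exposure and traceback evidence.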